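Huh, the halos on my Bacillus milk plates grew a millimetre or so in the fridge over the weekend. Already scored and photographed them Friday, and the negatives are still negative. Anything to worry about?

No, that's normal. The protease already secreted into the agar keeps diffusing and slowly digesting casein at fridge temperature, even once growth has stopped. Your negatives are still negative, so Friday's scores and photographs stand. Just use those for any halo measurements, and score future batches at the same incubation time, before they go in the fridge.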